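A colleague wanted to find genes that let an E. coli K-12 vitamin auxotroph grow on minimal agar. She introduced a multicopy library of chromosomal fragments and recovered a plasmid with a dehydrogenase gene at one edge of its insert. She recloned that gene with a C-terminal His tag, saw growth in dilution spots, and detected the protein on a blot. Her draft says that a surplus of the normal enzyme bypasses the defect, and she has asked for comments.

The draft's claim is premature, because the normal enzyme may never have been tested. If the fragment ends before the gene's stop codon, the vector supplies a foreign tail. The His tag also supplies one, so both plasmids could work by altering the enzyme's end. A blot cannot exclude this. She should sequence both insert–vector junctions and translate across them, then spot the complete, untagged gene, with its own promoter in the same vector, beside both plasmids and empty vector. Comparable growth would support her claim. Meanwhile, she can say that the tagged construct suffices.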